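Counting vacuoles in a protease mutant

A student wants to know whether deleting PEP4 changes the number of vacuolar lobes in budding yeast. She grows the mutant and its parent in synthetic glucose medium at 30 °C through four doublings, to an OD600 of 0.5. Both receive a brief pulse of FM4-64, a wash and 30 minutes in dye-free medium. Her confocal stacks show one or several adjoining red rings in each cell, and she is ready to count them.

A lobe count is meaningful only if the dye has reached the vacuole. FM4-64 first enters the plasma membrane and then passes through endosomes, which can resemble small vacuolar fragments. This becomes a serious concern in early stationary phase, when delivery slows and wild type needs a chase of about 3 hours. At that stage, pep4Δ and atg15Δ cells are often incompletely labelled even after 3 hours, and each strain needs its own timing.

These cultures, however, had doubled four times and reached only OD600 0.5. They were in log phase, for which 30 minutes is the normal chase. The rings are what successful delivery should look like, and the deletion alone is no reason to wait longer.

The student should therefore count from the stacks she has. She should code the files to hide genotype, follow each ring through the optical sections so that it is counted once, and record the lobes per cell. She can then compare the strains, using independent cultures as replicates.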